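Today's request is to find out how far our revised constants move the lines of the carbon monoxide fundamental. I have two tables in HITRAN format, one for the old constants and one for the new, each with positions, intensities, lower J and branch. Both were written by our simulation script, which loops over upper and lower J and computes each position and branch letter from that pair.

Can I join these on quantum numbers? That goes wrong when a compiled database carries branch letters that no longer describe the transitions at the listed positions. In that case I would identify lines in the parent list by lower state, wavenumber and intensity, and repair the labels first.

Here, however, each letter and position come straight from the same pair of J values, with no compilation in between. There is nothing to reconcile. I will join on branch and lower J, subtract old positions from new, and plot the shifts against J.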